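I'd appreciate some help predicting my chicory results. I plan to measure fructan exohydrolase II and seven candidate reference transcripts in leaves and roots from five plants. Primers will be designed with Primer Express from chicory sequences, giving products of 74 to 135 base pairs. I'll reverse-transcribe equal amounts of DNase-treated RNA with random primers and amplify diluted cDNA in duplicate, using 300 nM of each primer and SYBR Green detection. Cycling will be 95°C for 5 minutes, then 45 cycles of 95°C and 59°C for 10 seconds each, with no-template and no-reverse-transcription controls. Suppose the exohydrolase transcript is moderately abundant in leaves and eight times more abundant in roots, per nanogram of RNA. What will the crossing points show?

The detail that stands out is the cycling programme, which has no separate 72°C step and allows only 10 seconds at 59°C for annealing and extension. That could be limiting for long products, but yours are just 74 to 135 base pairs. Taq still adds roughly tens of nucleotides per second near 60°C and continues working as the block heats. Primer Express also normally designs primers for two-step cycling at about this temperature. The programme should be adequate, and any modest loss of efficiency would apply to the same amplicon in both tissues.

Expect the root exohydrolase crossing points to come about three cycles earlier than those of leaves, since eightfold is three doublings. At an amplification factor of 1.9 per cycle, the gap would be about 3.2 cycles. As a rough illustration, a moderately abundant transcript might cross at cycle 24 in leaves and 21 in roots, although the absolute values depend on your cDNA dilution and instrument.

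Duplicates should generally agree within about 0.3 cycles, with more scatter between plants. The no-template and no-reverse-transcription controls should stay negative or cross much later, as occasional primer-dimer signals can appear towards the end of 45 cycles. Each candidate reference will have its own crossing point, and those that are stable will give similar values in leaves and roots. Normalising to them will preserve the gap and return roughly eightfold higher expression in roots.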